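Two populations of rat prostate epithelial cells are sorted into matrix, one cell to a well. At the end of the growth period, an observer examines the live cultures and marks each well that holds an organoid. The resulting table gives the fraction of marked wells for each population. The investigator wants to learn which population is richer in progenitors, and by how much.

Consider how a well earns its mark. Its founder produces colony-forming cells with probability f, and such a clone reaches visible size with probability d. Ignoring unproductive structures for now, the visible fraction is v = f × d. Hence

v₁/v₂ = (f₁/f₂) × (d₁/d₂).

Smaller clones mean lower d. If one population's clones are seen half as often, equal frequencies appear to differ twofold, however many plates are scored.

Recovering f takes a test that works below visible size. Dissociate wells individually, unmarked ones included, and replate them in conditions where both populations form colonies. Let a and b be the proportions of marked and unmarked wells that yield colonies. Every well belongs to one class, so

f = v × a + (1 − v) × b.

Replating everything reduces this to positive wells over assayed wells. Otherwise, sample both classes randomly. Counting organoids assumes that a is one and b is zero, which must be tested for each prostate population.

Finally, divide each positive well's colonies by the fraction plated. This gives output per clone, whose median and spread should be reported apart from f.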